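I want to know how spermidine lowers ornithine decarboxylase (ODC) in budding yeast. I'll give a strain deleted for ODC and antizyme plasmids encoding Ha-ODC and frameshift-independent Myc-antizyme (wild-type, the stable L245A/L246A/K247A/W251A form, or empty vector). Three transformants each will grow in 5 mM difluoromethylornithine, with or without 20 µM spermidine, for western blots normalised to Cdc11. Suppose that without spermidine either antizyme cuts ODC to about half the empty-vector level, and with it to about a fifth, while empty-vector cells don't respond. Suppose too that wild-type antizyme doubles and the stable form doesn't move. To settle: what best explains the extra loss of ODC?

Steady-state ODC is roughly its synthesis rate divided by its removal rate. If basal turnover plus growth dilution is set at 1, halving ODC requires an antizyme-dependent rate of about 1, and reaching a fifth requires about 4. Spermidine therefore raises antizyme-dependent removal roughly fourfold.

Greater antizyme abundance is the first candidate. Even with a proportional response, doubling it would lower ODC only to a third. Moreover, the stable form gives the full effect without accumulating, and both constructs bypass frameshifting. Their similar endpoints suggest that antizyme is near saturation, so its doubling contributes little.

Spermidine could also restore translation and growth in polyamine-depleted cells. However, a general change in synthesis should affect empty-vector cells too. If synthesis and dilution rose together, hiding that change, antizyme would account for less of the total removal and ODC would rise rather than fall.

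Exhaustion of the supplement is unlikely. The medium supplies 20 nmol per mL, whereas roughly 1 µL of cells per mL would need only a few nanomoles to reach millimolar levels. Difluoromethylornithine blocks synthesis upstream and does not prevent this replenishment.

The best explanation is that spermidine makes antizyme-mediated ODC degradation more efficient, independently of antizyme abundance. It also appears to stabilise wild-type antizyme, but that is unnecessary for the extra loss. The blots cannot distinguish tighter ODC–antizyme binding from better proteasomal processing, or establish direct action. A cycloheximide chase would confirm faster decay, and purified ODC, antizyme and proteasomes with or without spermidine would test directness.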